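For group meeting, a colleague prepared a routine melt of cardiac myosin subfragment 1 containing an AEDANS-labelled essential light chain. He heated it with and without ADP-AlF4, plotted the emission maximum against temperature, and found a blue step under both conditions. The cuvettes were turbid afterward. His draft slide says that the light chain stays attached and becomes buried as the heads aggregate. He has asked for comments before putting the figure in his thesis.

The slide assumes that a departing light chain would shift the emission to the red. However, the detached chain makes its own surroundings for the dye and can be several nanometres bluer than the attached one. His curve could therefore mean that the chain comes off, and turbidity at the end does not settle the matter.

The most important addition is a pair of unheated spectra, one of the free labelled chain and one of the complex. Their difference shows what release would look like. There is little evidence on how general the blue direction is, so he must check his cardiac preparation. Identical spectra would mean that release alone cannot produce his step.

He should then excite at 365 nm, replace peak positions with L = I450/I535, normalize, and fit P(T) = 1 − 1/[1 + exp((T − T0.5)/d)] to get the midpoint T0.5 and width d. Heating the free chain by itself will show whether the step needs the complex. Labels close to and distant from the interface should behave alike if the whole chain unfolds or leaves.

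To test his aggregation claim, he should add an equal mass of αB-crystallin. A step that holds its position while aggregation is delayed argues against him. He should also take aliquots along the ramp, cool them, centrifuge at 140,000 g for 20 minutes, and run the supernatants on gels. Light chain remaining after the heavy chain has gone indicates release. Perhaps only half will remain, as aggregates can trap it, and pelleting cannot give a precise release temperature.

Domain assignment needs calorimetry and tryptophan I320/I365, which follows the motor domain. The tryptophan-containing chaperone must be left out of those fluorescence runs, and heating rates must match because denaturation is irreversible. With ADP-AlF4, he should look for the dye step near the first calorimetric transition, a few degrees below motor-domain melting. Without nucleotide, the dye may miss that first transition.

If these checks agree, the slide should describe probable light-chain dissociation accompanying regulatory-domain unfolding, leaving their order open.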